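A low reading for the immune protein C5 in salmon mucus looks like news about the fish. It may be news about the wipe that collected it. Medical wipes lose C5, while gauze loses antibody instead, probably because each material binds certain proteins.

RNA biologists can err in the other direction. They use nitrocellulose membranes to catch RNA crosslinked to protein, expecting free RNA to pass through. Some products keep free RNA too, for unknown reasons, and exaggerate the signal. In both cases, a handling material helps decide what gets counted.

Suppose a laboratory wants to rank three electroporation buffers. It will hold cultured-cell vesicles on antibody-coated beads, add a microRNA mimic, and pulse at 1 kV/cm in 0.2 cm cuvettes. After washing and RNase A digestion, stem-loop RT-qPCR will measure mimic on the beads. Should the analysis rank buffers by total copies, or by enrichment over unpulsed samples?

Neither ranking is safe yet. Like the membrane, the beads are measured along with whatever they retain. They adsorb mimic, some of which survives washing and digestion. Total copies therefore run high, while enrichment sinks toward one because both samples carry the background. A buffer could win the first ranking, and lose the second, simply by encouraging sticking.

Wipes and membranes can be swapped for other products, but here the established remedy is to block the beads before the cargo arrives. Incubate them with 25 µg/mL poly(A) carrier RNA for five minutes, leave it in, and add the mimic. Confirm in each buffer that the unpulsed signal falls. Include 3 kV/cm, or 600 V in these cuvettes, which loads more than the customary field. Then rank by enrichment, comparing only identically blocked samples.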